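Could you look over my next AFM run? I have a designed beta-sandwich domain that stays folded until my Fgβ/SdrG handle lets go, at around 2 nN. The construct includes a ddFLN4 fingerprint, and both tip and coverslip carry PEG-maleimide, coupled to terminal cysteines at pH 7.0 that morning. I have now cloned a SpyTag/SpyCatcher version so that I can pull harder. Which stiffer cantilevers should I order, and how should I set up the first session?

Keep your present cantilevers, and stay with Fgβ/SdrG for your hardest pulls. On these anchors, the SpyTag version will probably top out lower.

A newly formed maleimide-thiol adduct has a closed ring and is relatively weak. Tension encourages hydrolysis to a stronger, open form. Your reversible handle lets anchors, especially those on the tip, be loaded repeatedly, which likely toughens them. Covalent pickup takes each tether to failure the first time. The evidence for this is limited and indirect, so use the first session as a pilot.

1. Prepare the SpyTag system twice, leaving one set untreated and incubating the other in mildly alkaline buffer after conjugation. Treat both tip and coverslip, since either end can fail.
2. Keep only single tethers with normal ddFLN4 unfolding, and check that your domain tolerates the treatment.
3. Compare medians and upper percentiles at matched loading rates.

If treatment raises the forces, continue with it. Otherwise, suspect incomplete hydrolysis or another weak link, and consider maleimide-free attachment at both ends.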